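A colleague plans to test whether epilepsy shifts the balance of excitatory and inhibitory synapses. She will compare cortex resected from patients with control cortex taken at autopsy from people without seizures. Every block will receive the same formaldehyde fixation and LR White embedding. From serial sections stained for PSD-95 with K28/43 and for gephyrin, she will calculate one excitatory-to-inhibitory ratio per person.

As written, this plan could manufacture a large excess of excitation in epilepsy. K28/43 labels synapses in resected cortex but gives no specific signal in autopsy cortex, despite identical processing. The reason is not known. Since all her controls come from autopsy, their excitatory counts would collapse whatever the biology.

She should first stain both kinds of tissue together as 70 nm series, including a resection known to label well. The run needs K28/43, an independent PSD-95 antibody and anti-synapsin. Credible puncta touch synapsin and mostly extend over at least two sections, while nuclei and lipofuscin should be excluded. Whether other targets suffer the same failure is unresolved, so gephyrin needs an equivalent check.

Failure of both antibodies to a target should send her back to preservation and processing. Failure of K28/43 alone calls for screening K28/37, K28/74 and K28/77 on the control blocks. These siblings label both tissue types, though equal recovery of synapses is not established, and her report must say so. I recommend proceeding once a single verified sibling replaces K28/43 in both groups.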